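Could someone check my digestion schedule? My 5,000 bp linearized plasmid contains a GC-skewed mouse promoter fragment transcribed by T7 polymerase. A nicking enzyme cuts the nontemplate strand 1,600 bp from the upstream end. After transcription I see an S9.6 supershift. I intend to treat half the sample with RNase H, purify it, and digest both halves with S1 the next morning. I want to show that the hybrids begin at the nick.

Best answer: Put RNase H and S1 in the same tube at the same time, and expect that reaction to show more cleavage than S1 alone.

Your comparison presumes that removing RNA restores the duplex. With a nick, however, the displaced strand can come away and fold into what appear to be ordinary hairpins. RNase H then uncovers a template gap. Having S1 already present catches that gap, whereas overnight storage may let it close.

Here is the full procedure.

1. Predict the DNA structure of the nontemplate strand just downstream of position 1,600. More stable folding tends to go with more forks, but no cutoff is known.
2. Make sure nicking is almost complete. Your linearization is suitable because the 1,600 and 3,400 bp arms separate easily.
3. Prepare nicked and unnicked plasmid, with and without transcription. Give each preparation neither nuclease, each separately, and the pair.
4. Select an S1 amount that leaves nicked, untranscribed plasmid nearly intact, since excess enzyme cuts across from nicks.
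5. Digest simultaneously. If you also try your sequential schedule, include several waiting times.
6. Run a native gel and look for products at n and L − n − h, where L is total length, n is nick position and h is how far the hybrid extends past it. With h around 100–200, that means a sharp 1,600 bp band and a smear near 3,200–3,300 bp.

That fixed boundary supports initiation at the nick, provided the products are prominent only in the nicked, transcribed double digest. Much of the plasmid should remain at 5,000 bp, and S1 alone should chiefly remove slow material.

Use disappearance of your supershift to establish that RNase H worked. If you have access to atomic force microscopy, look for forks or blobs surviving only on nicked molecules. That check is worthwhile because the supporting evidence is qualitative and confined to one region in vitro.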